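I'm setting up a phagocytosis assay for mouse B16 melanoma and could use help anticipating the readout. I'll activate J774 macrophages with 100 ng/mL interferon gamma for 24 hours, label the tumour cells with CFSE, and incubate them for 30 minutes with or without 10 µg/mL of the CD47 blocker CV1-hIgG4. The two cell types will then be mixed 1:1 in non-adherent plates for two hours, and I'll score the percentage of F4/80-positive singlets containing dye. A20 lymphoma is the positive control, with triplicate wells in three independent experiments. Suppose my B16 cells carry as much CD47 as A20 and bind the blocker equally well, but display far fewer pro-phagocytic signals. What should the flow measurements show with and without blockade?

Blocking CD47 releases a brake, but macrophages still need an activating signal to engulf a cell. Equal CD47 and equal blocker binding therefore need not give equal uptake. If your experiment misled you while A20 behaved perfectly, the cause would have to be something that control cannot reveal.

One candidate is that J774 cells lack a recognition route that primary macrophages use for melanoma. To reverse the answer, primary cells would have to respond strongly to something on B16 that J774 misses. That seems unlikely when the targets themselves are short of pro-phagocytic signals, and J774 cells are competent phagocytes with SIRPα, Fc receptors and scavenger receptors. The line may shift the absolute percentages, but probably not the ranking.

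A more relevant candidate is the blocker's Fc. Human IgG4 can engage mouse Fc receptors, and interferon gamma raises FcγRI, so the reagent can supply some activating signal itself. A20 responding would not distinguish this from pure blockade. To erase the difference between your lines, though, this relatively weak opsonin would have to drive uptake almost regardless of their other signals. With equal coating on both, and B16 also being the larger target, a small rise in B16 is more likely than full rescue.

You should therefore expect a low percentage of CFSE-positive F4/80-positive singlets with untreated B16, and little or only a modest increase with CV1-hIgG4. A20 should show a clear increase and finish well above B16. As a rough illustration, B16 might remain in single digits while A20 reaches a few tens of percent, although the exact values depend on your cells. That pattern would fit B16 lacking enough activating signal to benefit from blockade. If B16 does rise substantially, compare monomeric or Fc-silent CV1 before attributing the rise to CD47 blockade alone.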